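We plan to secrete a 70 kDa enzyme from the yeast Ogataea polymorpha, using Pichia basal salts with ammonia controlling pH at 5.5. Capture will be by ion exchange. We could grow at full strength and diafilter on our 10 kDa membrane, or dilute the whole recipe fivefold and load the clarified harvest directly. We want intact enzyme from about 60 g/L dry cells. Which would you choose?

Most people would worry about enzyme escaping through the membrane, but yours is seven times the cutoff. I'm more concerned about reducing supplies while asking for the same biomass. A supporting nutrient can run out unseen, and something else takes the blame. Early-weaned mouse pups fed only recovery gel look stressed by maternal separation, when they are possibly just malnourished.

Your thin diet would be the diluted medium. Its starting ammonium comes from neutralizing phosphoric acid, so it drops from roughly 350 to 70 mM. In Pichia, that recipe can end in sudden destruction of all secreted product, perhaps through nitrogen starvation. I can only suspect this in Ogataea, but it would look like failed expression.

Choose full strength and diafilter. If you later need one-fifth salts, follow the Pichia practice of including about 5 g/L ammonium chloride from the start, because ammonia control guarantees no reserve and daily samples may be too late. That adds around 12 mS/cm, so you may need to desalt anyway. Test the need in your yeast with supplemented and unsupplemented pilots, following ammonium and reducing gels every few hours.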